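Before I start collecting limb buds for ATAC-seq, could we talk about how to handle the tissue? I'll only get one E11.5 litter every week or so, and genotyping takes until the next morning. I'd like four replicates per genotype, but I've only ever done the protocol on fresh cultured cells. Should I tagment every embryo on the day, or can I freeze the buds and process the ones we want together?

You can freeze them. I'd cryopreserve each embryo's buds separately, then process the chosen ones together, which saves Tn5 and lets you balance genotypes within a batch.

Dissect in cold PBS, keep forelimbs and hindlimbs separate, count somites and take yolk sac for genotyping. Dissociate each pair with about five minutes of 0.05% trypsin at 37°C and gentle pipetting, quench with serum and strain. Freeze in serum-containing medium with 10% DMSO in a slow-cooling container at −80°C, moving to liquid nitrogen for longer storage. One pair should comfortably supply a reaction.

Thaw quickly, wash, and aim for at least 80% viability. Use Omni-ATAC on 50,000 cells counted after thawing, with three minutes of lysis on ice and 30 minutes of tagmentation at 37°C. Choose littermates within about two somites where possible, and bank a spare or two per genotype.

First, compare fresh and frozen halves of a wild-type suspension, checking the nucleosome ladder and TSS enrichment by shallow sequencing. If freezing hurts quality, tagment every embryo on the day, store the purified DNA at −20°C and amplify only those you want. Snap-freezing whole buds and douncing out nuclei later also works if dissection days are rushed, though recovery is less predictable. Whichever you choose, use it for every replicate.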